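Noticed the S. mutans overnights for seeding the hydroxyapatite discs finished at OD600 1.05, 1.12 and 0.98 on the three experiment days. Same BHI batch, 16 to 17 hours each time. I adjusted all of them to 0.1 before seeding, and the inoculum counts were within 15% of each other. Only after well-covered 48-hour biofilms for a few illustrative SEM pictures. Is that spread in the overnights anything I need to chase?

No, that is normal variation for S. mutans overnights. Your readings are all within about 7% of their mean, and adjusting to 0.1 took care of the difference. Inoculum counts within 15% are about as close as plating can show, and a gap that small should make no visible difference after 48 hours. Carry on as you are.

For well-covered discs and good pictures, growth conditions and handling matter more:

1. Include about 1% sucrose in the biofilm medium, because it drives the glucan production that holds cells on the disc. If the matrix hides more of the cells than you would like, use 0.2 to 0.5%.

2. Replace the medium at 24 hours, since it acidifies quickly. Pipette against the well wall, and rinse the discs by dipping.

3. Fix in 2.5% buffered glutaraldehyde for 2 hours at room temperature or overnight at 4 °C. Dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, about 10 minutes each, keeping the discs wet between steps.

4. Finish with critical point drying or HMDS, then sputter coat with 5 to 10 nm of gold or platinum.

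Take a spare disc or two through processing if you have them, as thick biofilms sometimes crack on drying.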